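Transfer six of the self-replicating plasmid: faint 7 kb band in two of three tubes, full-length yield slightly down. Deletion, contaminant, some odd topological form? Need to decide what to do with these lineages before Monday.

My best bet is a deletion product that kept the origin and is starting to outcompete full length. The same size in two tubes suggests a repeat hotspot, a shared ancestor or a contaminant. Topology is least likely.

Today I'll run transfers four to six, the starting stock and a blank, uncut and with a single cutter near the origin. A topological form will collapse into the full-length linear band. If a small species persists, nanopore sequencing will show either a deletion junction or a foreign plasmid.

Meanwhile I'll freeze all three lineages and continue only the clean one, with a backup from transfer four. A deletion means restarting the other two from gel-purified full-length DNA, since dilution won't remove a faster replicator. If this is a large oriC circle in PURE, I'll restart with and without 8% (w/v) dextran 200,000, which may limit new deletions, though I can't count on it clearing existing ones. A contaminant means fresh reagents too.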